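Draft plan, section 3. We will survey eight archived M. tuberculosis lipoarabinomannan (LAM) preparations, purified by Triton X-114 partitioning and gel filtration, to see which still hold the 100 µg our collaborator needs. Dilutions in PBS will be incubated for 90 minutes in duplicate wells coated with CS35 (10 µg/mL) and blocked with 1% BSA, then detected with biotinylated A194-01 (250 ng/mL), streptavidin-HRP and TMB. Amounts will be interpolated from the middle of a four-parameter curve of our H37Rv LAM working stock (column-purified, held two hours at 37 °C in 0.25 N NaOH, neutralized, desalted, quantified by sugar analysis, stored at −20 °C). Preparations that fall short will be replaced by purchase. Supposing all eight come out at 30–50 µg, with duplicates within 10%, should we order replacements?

Duplicates within 10% and interpolation from the middle of the curve make pipetting scatter and curve fitting unlikely causes of a twofold to threefold shortfall. They do not show that a microgram of archived LAM gives the same signal as a microgram of standard. Loss in storage is possible, although the glycan is fairly stable, and eight preparations falling in one narrow range is also compatible with a shared calibration error. Residual Triton X-114 could interfere with binding, but gel filtration and dilution make it a weaker suspect.

The standard, however, has spent two hours in 0.25 N NaOH, and no such treatment is described for the archived material. Those conditions cleave esters, removing the fatty acids of the lipid anchor and substituents such as succinate on the arabinan. Native LAM can form micelles, whereas deacylated LAM disperses as individual molecules. Both CS35 and A194-01 recognize arabinan structures, so changes in aggregation and in substitution near their epitopes could alter capture and detection. Sugar analysis establishes how much carbohydrate the standard contains, but says nothing about its antibody response relative to native LAM.

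If the treated standard gives more signal per microgram, all eight preparations would read low together, with excellent duplicates. A response difference of twofold to about 3.3-fold would make a true 100 µg read as 50 to 30 µg. Neither the size nor the direction of any bias can be established from these data, so the preparations may still be short, but the ELISA cannot decide that.

Replacements should not be ordered on this result. Measure a small aliquot of each preparation by the same sugar analysis used for the working stock, and purchase only for those that fall below 100 µg by that method. Confidence is high that the standard is chemically mismatched to the samples, while underestimation remains a risk for that measurement to settle.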